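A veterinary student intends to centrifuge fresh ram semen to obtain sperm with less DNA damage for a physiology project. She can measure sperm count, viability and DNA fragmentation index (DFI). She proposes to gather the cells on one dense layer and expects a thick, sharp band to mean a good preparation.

**1. Why might that band mislead her?**

It shows only that sperm were stopped. In fresh stallion semen, 40% iodixanol stops dead, fragmented and healthy cells together, leaving DFI almost unaltered. That is a reason to check what her ram band contains.

**2. What arrangement should she try?**

She can borrow the stallion recipe, in which most good sperm rise out of 30% and most damaged ones descend. She mixes semen 1:1 with warm extender and then 1:1 with 60% iodixanol. From the bottom, she stacks 2 ml each of 40%, this mixture and 20%, and spins at 1,000 × g for 20 minutes at room temperature. The 20%/30% interface is her candidate fraction.

**3. How does she decide whether it suits rams?**

She compares count, viability and DFI between each band and unprocessed semen. With poor separation or yield, it is worth trying single 20–60% layers, taking the lightest that stops almost every sperm as her cushion and testing lighter layers on top. She should choose the fraction that delivers enough viable sperm with clearly reduced DFI.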